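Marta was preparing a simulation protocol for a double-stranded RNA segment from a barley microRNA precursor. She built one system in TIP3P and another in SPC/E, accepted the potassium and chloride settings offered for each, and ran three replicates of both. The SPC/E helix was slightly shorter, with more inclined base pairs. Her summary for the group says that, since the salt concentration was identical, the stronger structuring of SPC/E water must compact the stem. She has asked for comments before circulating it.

The replicates are useful, but the conclusion does not follow. Identical concentration does not guarantee identical binding, and Marta's two potassium models differ in size and well depth. The SPC/E one gathers more readily in the major groove and along the backbone, making it the leading suspect.

She should add SPC/E runs with TIP3P's ions and TIP3P runs with SPC/E's ions, strictly as controls, at the same box size and ion count. She should drop helix length, which frayed ends distort, and compare inclination after trimming two pairs from each end.

Each solvent then yields one difference, SPC/E ions minus TIP3P ions. Their mean is the ionic share, and what remains of the original gap belongs to water. Disagreement between them beyond replicate scatter indicates an interaction. She should also tally cations inside the distance minima near 3.5 and 6.3 Å from the RNA, to see whether binding moves with shape.

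Meanwhile, the summary should name ion parameters as the probable main cause, noting that this expectation rests on sparse evidence and that water may contribute.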